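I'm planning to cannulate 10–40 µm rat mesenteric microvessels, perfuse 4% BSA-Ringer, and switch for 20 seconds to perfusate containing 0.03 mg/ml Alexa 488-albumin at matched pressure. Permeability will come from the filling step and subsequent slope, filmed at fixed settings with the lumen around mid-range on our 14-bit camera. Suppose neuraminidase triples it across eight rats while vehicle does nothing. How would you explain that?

I'd say neuraminidase has weakened the endothelial glycocalyx as a barrier to albumin. It removes terminal sialic acids, which contribute negative charge and help maintain the layer's structure. Albumin is also negatively charged, so less repulsion and a more open mesh would both let it reach the intercellular clefts more easily.

The calculation does need fluorescence to track the amount of tracer, so could quenching or saturation fake this? Your 0.03 mg/ml is about 0.5 µM albumin. Even with several dyes per molecule, absorbance across 40 µm is roughly 0.001 or less, far too little for inner filtering, and the labelled proteins are too far apart to quench one another. Any quenching within a molecule affects step and slope alike and cancels. With the lumen at mid-range, the camera has ample room for 20 seconds of leakage.

Matched pressure rules out a simple increase in driving force, and the flat vehicle response argues against cannulation damage or drift. I'd report a real threefold rise in apparent albumin permeability, consistent with sialic acids helping to maintain the barrier.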